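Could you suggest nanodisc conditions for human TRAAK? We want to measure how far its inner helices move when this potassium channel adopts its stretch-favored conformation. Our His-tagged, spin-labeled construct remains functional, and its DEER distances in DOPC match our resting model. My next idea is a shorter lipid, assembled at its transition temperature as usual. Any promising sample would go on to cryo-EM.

Put DSPC ahead of the shorter lipid, and assemble it well below its roughly 55 °C transition. Lipids confined by a scaffold need not behave as they do in bulk. For bacterial MscL, long DSPC chains favor expansion in discs, while thinner DMPC and DOPC preserve the closed state. The mechanism is uncertain, and TRAAK may respond differently.

Solubilize DSPC in buffer with 20 mM cholate and 0.05% DDM. Combine channel, untagged MSP1D1 and lipid near 1:1:80 by moles, provided several lipid rings will fit. After 40 minutes at room temperature, add adsorbent beads overnight at 4 °C, then capture the discs on nickel resin. Make fresh DOPC discs in parallel.

Let DEER decide whether to image. Scale each measured distribution P and the simulated resting distribution Q to unit sum. Compute the overlap, Σ√(PQ), and earth mover's distance, Σ|F_P − F_Q|Δr, with F the cumulative distribution and Δr the bin width. Proceed if DSPC repeatedly gives less overlap and more distance than DOPC. A shift alone does not prove conduction.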